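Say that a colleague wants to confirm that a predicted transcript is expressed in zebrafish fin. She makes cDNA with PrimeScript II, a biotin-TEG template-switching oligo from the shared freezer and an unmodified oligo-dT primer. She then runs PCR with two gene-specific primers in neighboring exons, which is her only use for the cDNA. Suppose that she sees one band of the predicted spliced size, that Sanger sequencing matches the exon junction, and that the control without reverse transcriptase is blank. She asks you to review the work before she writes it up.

A band like this arises when the oligo-dT primer starts a cDNA copy of the message and the two gene-specific primers then amplify the stretch between their binding sites. The product depends on both sites being present in the cDNA, and its sequence shows whether the intron has been removed.

The same reagents need more thought when the cDNA is turned into a 5′-tag library by EcoP15I digestion and streptavidin capture. In that work, an unmodified oligo-dT primer is expected to give byproducts containing its own sequence, so 5′ biotin-TEG goes on that primer as well as on the template-switching oligo.

Your colleague is making no tag library. Both of her PCR primers lie within the gene, and she never amplifies from a handle or a ligated adaptor, so such byproducts have no bearing on her result. Her plain primer is suitable. The band size, the junction sequence and the blank control together answer her question, and she should report that the spliced transcript is expressed in fin.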